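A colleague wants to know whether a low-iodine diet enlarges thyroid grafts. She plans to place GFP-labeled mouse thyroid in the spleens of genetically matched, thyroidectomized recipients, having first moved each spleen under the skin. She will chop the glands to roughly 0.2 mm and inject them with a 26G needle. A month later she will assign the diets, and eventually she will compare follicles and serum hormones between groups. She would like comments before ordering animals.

The preparation needs changing, because she may have no grafts left when the diets begin. Fine chopping seems helpful for oxygen supply, yet thyroid prepared and injected this way disappears from the mouse spleen within a month. Pieces of 0.5–0.7 mm given through wider needles keep intact follicles. Either size or delivery could be responsible, and enlarging both piece and needle covers both.

I recommend this sequence.

1. Relocate the spleen a week ahead, preserving its vessels.
2. Cut 0.7 mm pieces. Spleen thickness sets that upper limit, and it is not shown to be better than 0.5 mm.
3. For each mouse, suspend 1.5 mg in 75–100 µL of 0.75% hyaluronic acid. This carrier and the relocation are workable, though neither has a demonstrated survival benefit.
4. Inject with a 20G needle and watch for bleeding. If the spleen bleeds, try 0.5 mm pieces and a 23G needle first.
5. Wait four weeks, by which time T3 and T4 should be normal, and start the diets. Follicle counts dip early and then climb until around week eight, so sample both groups at the same graft age.
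6. At the endpoint, remove the spleen and look for a hormone fall to confirm the source. Section it serially, count intact follicles every 50–75 µm, and inspect for necrosis.

Because laboratories get differing results, she should check the size effect while setting up. That means giving equal masses of 0.2 and 0.7 mm pieces through one 20G needle, examining some mice on day one and counting follicles in the others at four weeks. Absence on day one implicates delivery or retention, whereas later loss of just the small pieces implicates size. Equally good counts would permit fine chopping with that needle.

The diet experiment should be planned around 0.7 mm pieces and a 20G needle.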